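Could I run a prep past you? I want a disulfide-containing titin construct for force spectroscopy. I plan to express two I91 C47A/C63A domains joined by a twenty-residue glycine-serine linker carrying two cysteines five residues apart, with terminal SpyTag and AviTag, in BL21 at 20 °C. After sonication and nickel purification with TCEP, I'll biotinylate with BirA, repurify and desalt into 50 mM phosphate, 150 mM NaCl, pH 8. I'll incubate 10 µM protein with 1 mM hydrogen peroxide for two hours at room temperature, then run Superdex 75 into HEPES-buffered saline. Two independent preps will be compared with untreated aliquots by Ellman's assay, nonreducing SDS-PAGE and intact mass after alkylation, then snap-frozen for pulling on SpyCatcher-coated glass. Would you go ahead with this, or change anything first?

The main chemical question is what peroxide does besides closing the linker disulfide. At pH 8, enough cysteine is present as thiolate for 1 mM peroxide to react with a half-life of roughly several minutes, so two hours should suffice. The sulfenic acid intermediate could oxidize further or join another molecule, but its partner cysteine is nearby on a flexible chain, at an effective concentration far above the 10 µM protein. Loop closure should dominate, and the C47A/C63A substitutions remove competing cysteines.

Peroxide can also oxidize thioethers, and both attachment handles contain one: SpyTag has a methionine, and biotin has a ring sulfur. A rough rate constant of 0.01 per molar per second implies that about 5 to 10 percent of exposed methionine would oxidize, with biotin probably affected no more. That might slightly reduce tether yield, but most molecules would retain both handles intact. The buried tryptophan in I91 is much less reactive without metal catalysis.

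Carryover is similarly limited. TCEP would oppose oxidation, and leached nickel could encourage side reactions, but desalting comes first and peroxide greatly exceeds any likely residual reductant. Repurification removes BirA. Superdex 75 then removes peroxide before storage and should separate the roughly 25 kDa monomer from most dimers. It also replaces phosphate, which can acidify on freezing, with HEPES.

Such a small loop may produce no visible gel shift, and Ellman's assay alone cannot distinguish a disulfide from overoxidized cysteine. However, the gel reveals dimers, while intact mass after alkylation distinguishes free thiols, the closed loop and oxygen adducts. Untreated aliquots may partly oxidize in air, but the same measurement would show that without undermining the product's identity.

The prep can go ahead as planned. The remaining risk is a small oxidized fraction that attaches less efficiently, which the existing mass check should detect. Confidence is fairly high that the main product will be the intended disulfide-containing monomer.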